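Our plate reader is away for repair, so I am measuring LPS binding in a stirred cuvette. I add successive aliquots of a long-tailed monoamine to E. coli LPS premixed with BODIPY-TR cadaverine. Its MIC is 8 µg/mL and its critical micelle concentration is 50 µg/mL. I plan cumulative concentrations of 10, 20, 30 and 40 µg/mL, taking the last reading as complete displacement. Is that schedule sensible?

Your first aliquot already exceeds the MIC, so you could skip most of the rise. Later additions may dim the signal even below 50 µg/mL, probably because mixed amine–LPS micelles gather and quench the freed dye. A blank cuvette without LPS would not reveal this. Step through 1, 2, 4 and 8 µg/mL, and define 100% with excess colistin in a separate cuvette. The turning point, around twice the MIC, is only loosely established, so continue one run to 32 µg/mL to find yours. Fit only the ascending readings.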